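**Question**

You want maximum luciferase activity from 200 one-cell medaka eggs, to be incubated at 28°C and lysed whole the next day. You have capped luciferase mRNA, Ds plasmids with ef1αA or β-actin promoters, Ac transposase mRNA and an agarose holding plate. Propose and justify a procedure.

**Model answer**

It is tempting to compare these unlike constructs by one standard method. However, candidates peak under different conditions, so one method can hide the strongest. A peptide-repaired receptor, for instance, is underrated in cell fusion assays timed for the intact receptor.

The standard here is cytoplasmic injection, intended to reach the embryo, although whole lysates include the yolk too. It makes the three constructs look equivalent and forfeits about 70% of attainable activity.

Promoter and site must be chosen together. For reasons still unproven, only ef1αA gains substantially in yolk, about 3.5-fold. Inject 2–4 nL into the yolk, containing 10 ng/µL ef1αA plasmid and 100 ng/µL Ac mRNA. Survival falls to about two-thirds, still leaving a threefold gain. Harvest at one day, homogenizing 40 eggs, yolk included, per 50 µL.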